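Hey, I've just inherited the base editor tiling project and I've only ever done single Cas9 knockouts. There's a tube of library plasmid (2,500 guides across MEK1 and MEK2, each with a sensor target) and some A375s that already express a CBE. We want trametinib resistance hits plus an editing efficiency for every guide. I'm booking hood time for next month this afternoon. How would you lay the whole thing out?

I'd run one pooled screen with DMSO and trametinib arms, sequencing guide and sensor together to get enrichment and editing from the same reads. Book six to seven weeks, with three hood sessions a week.

Use the first two weeks to make and titer virus, sequence the plasmid pool for evenness, and run a trametinib dose curve. Also test a known good guide, since inherited editor lines can go silent.

In week three, infect three replicates of about 10 million cells at an MOI of 0.3, giving roughly 1,000 transduced cells per guide. Infect parental A375s too, for sensor background. Select and grow until day 10, keeping at least 2.5 million cells at every split and harvest.

Then freeze baseline pellets and split into DMSO and a dose that inhibits growth by 80 to 90%, usually low nanomolar. Treat for two to three weeks, refreshing drug every three days. Add a higher dose if you want to distinguish strong resistance from modest effects. Also freeze DMSO pellets on days 14 and 17 after infection.

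Amplify about 25 µg of genomic DNA per sample and aim for 1,000 reads per guide. Take efficiencies from baseline and those two DMSO harvests, discarding mismatched guide-sensor pairs and pooling days within each replicate where editing is near its peak and replicates agree. Drug selection skews efficiencies, and even untreated cells can give lower, noisier values from about three weeks after infection, possibly through editor toxicity.

Call hits against DMSO with MAGeCK, then retest them individually and sequence the endogenous site, because a bystander edit may be the real cause.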